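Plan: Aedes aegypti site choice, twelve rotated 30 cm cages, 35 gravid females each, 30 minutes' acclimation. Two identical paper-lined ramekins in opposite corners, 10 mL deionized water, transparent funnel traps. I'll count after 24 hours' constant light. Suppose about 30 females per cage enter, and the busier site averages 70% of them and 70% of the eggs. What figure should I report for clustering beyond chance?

The busier site is identified after counting, so it averages more than 50% even when females choose independently. For 30 females each making a fair choice, the binomial expectation is about 17.2 at the busier site, or 57%. The supposed 70% corresponds to 21 females.

Could the traps create that excess by preventing females from visiting both sites? Holding a female preserves her first choice, but does not make it match anyone else's. Independent females would still give 57% when trapped, so confinement cannot explain the extra adults. It does tie each female's eggs to one site, which means the 70% egg share is what the adult split predicts. I will count females as the choosing units and treat eggs as descriptive.

Under independence, the busier site's share has a standard deviation of roughly 5.6 percentage points per cage, giving a standard error of about 1.6 points across twelve cages. A mean of 70% lies far outside that range. For the final analysis, I will calculate each cage's chance expectation from its actual number of entrants, subtract it from the observed share, and obtain a confidence interval from the twelve differences.

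The figure to report is about 13 percentage points of clustering beyond chance in females' first site choice, with 70% observed against 57% expected.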